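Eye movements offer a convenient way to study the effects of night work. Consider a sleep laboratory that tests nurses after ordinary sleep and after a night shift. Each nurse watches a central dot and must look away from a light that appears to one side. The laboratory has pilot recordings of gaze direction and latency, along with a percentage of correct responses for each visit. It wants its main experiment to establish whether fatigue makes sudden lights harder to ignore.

A tired person may be drawn more strongly to the light, forget the rule more often, or simply respond later. A single percentage blends these changes, and slowing can even hide a deficit. They can be separated with a tachometric curve, which plots accuracy against raw processing time (rPT), defined as saccade onset minus cue onset.

Begin by making the task urgent. Remove the dot after about 1,000 ms as the signal to move, and require a response within 450 ms. Flash the cue for 100 ms after an unpredictable gap of 0–350 ms. Participants must be free to move before it appears, because waiting eliminates the informative trials. Train them to stable performance, and adjust the timing until rPTs span 0–300 ms, with plenty at 70–170 ms. Lengthen the deadline and sampling if accuracy has not leveled off. Allow several thousand trials per person and condition, spread across visits.

Next, score first saccades, including guesses. Those within 45° of the goal are correct, those within 45° of the cue are errors, and the rest are reported separately. Pool the gaps and plot correct / (correct + errors) in sliding 20–40 ms bins for each person and condition. Fit the maximum of two sigmoids, one falling from 0.5 and one rising. Expect chance performance, a dip near 100 ms, and then recovery.

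Extract three scores. The primary one is recovery time, where the rising curve reaches 75%. Capture is the mean of max(0, 0.5 − accuracy) over a fixed early window. Lapse rate is one minus accuracy after that condition's curve has flattened. Bootstrap trials for confidence intervals and see whether participants agree.

Findings vary among laboratories, so verify the pattern in tired participants. Their curves should start near chance and have well-sampled dips, and any differences should survive other angular windows. When fast responses are scarce, only the plateau is interpretable.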